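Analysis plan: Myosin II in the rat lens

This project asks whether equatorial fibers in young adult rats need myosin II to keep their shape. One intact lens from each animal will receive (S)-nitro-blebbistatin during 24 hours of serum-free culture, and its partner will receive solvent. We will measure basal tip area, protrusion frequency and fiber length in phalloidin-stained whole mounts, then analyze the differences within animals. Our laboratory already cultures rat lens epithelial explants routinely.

The natural first choice would be our explant differentiation medium, with about 100 ng/mL FGF2, plus the usual 50 µM inhibitor. Both could mislead us. In intact mouse lenses, about 1 ng/mL preserves near-normal young fibers for a day, while 5–25 ng/mL already curbs protrusions further and draws tips closer together. Such a shifted baseline could obscure the paired differences.

The mouse doses are based largely on appearance and are unverified in rats, so calibration will precede the main analysis.

1. We will culture lenses for 24 hours at 0, 0.5, 1 and 5 ng/mL FGF2 and align their images with freshly fixed rat lenses at the fulcrum.
2. We will select the dose that best reproduces each zone. Extra spikes and stress fibers among the hexagons will suggest a shortage, and compressed tips with lost posterior lamellipodia a surplus.
3. In that medium, we will titrate nitro-blebbistatin around and below 40 µM, because mouse fibers respond at 40 µM but look abnormal at 50 µM.

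Only pairs cultured under the selected conditions will enter the analysis.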